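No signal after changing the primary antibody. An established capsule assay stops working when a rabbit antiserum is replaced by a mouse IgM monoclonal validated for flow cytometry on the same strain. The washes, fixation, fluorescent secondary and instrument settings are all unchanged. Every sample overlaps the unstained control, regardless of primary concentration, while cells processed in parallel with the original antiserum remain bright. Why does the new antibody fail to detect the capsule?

The unchanged secondary is almost certainly the cause. It detects rabbit immunoglobulin, so it won't label mouse IgM, however well the primary binds.

1. Switch to an anti-mouse IgM secondary (µ-chain specific) with the same fluorophore. Anti-mouse IgG is not a reliable substitute.
2. Start with the primary at its validated concentration and the secondary at about 2 to 5 µg/mL for 30 minutes on ice, then titrate.
3. Include secondary-only and IgM isotype controls, plus the rabbit antiserum with its original secondary as a positive control.

If it stays negative, test unfixed cells in case fixation masks the epitope, then try a fresh vial, since IgM tolerates repeated freezing and thawing poorly.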